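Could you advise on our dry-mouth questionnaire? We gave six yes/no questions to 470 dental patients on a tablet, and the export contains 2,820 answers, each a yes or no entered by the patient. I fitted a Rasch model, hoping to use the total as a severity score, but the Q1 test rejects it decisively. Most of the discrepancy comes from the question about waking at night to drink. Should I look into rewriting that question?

Yes, take the rejection at face value and investigate the question.

Q1 can reject a sound scale when blanks have been filled with each patient's likeliest answer, because those entries follow the other answers too rigidly. However, 470 patients answering six questions give exactly 2,820 answers, and your patients entered them all. Nothing was filled in, so the ordinary item review applies.

1. Keep your current fit, and group patients by total score.
2. For every question, plot the observed and expected proportions of yes answers across those groups.
3. Examine the night-waking curve. If it is flatter than expected, the question tracks severity weakly or partly measures something else. If it is steeper, check whether it overlaps with another question.
4. Ask a few patients how they understood it. They may wake for unrelated reasons and drink while they are up.
5. Reword or remove it if the content supports that decision, then reassess fit and reliability.

Confirm the revised scale in new patients, since these answers guided the revision.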